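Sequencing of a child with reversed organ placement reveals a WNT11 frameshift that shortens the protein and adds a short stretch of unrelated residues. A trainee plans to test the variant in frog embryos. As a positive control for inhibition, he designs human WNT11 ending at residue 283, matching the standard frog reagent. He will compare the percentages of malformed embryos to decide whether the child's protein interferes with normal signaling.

Question 1. His control has a native ending and retains the conserved cysteine. Can he assume it is potent?

No. Good endpoints need not carry across orthologs. Human WNT11 is scarce and weak when ended at 283, but more abundant and inhibitory when ended at 271. Frog Wnt11b loses strength with that same trimming. Few positions have been tested, so he must compare them himself.

Question 2. What should he build?

He needs stops after 271 and 283, and ideally other nearby positions. He should also make the variant itself, a version with its tail deleted, and one with the tail corrected to native residues. These separate length from composition. Full-length WNT11 and the frog inhibitor serve as references.

Question 3. How should he identify an inhibitor?

After equal dorsal mRNA injections into siblings, he should blot a shared epitope, correct for loading, and compare with full-length protein. He should then sort pitx2c into left, right, bilateral and absent. Good accumulation with increased absence supports inhibition, while bilateral expression suggests excess activity. Malformation counts cannot decide, because both disrupt gastrulation.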